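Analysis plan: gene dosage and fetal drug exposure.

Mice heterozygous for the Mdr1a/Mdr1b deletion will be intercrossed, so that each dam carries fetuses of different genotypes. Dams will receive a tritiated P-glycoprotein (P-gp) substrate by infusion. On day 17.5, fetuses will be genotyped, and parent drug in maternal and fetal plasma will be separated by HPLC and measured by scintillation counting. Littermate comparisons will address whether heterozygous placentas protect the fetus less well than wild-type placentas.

The conventional tracer would be digoxin, but it could make all three genotypes look alike. Mouse placental P-gp sits between two syncytial layers connected by gap junctions. Narrow molecules that cross membranes poorly appear to travel through these channels and miss the pump, however sensitively they are detected.

We will therefore use labelled paclitaxel, which is lipophilic and wider than the roughly 1.4 nm pore.

The predicted fold change is R/[1 + a(R − 1)], where R is the steady-state effect of complete knockout and a is the activity remaining. If heterozygotes retain half, we expect a rise of about 75% with paclitaxel, against under 20% with digoxin.

After confirming a plateau, we will measure plasma binding by equilibrium dialysis for dams and each fetal genotype. The endpoint will be the fetal-to-maternal plasma ratio multiplied by the fetal unbound fraction and divided by the maternal one. Log ratios will be compared within litters, with null fetuses as positive controls.

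Because the bypass remains an inference, we will interpret heterozygotes only if null and wild-type fetuses separate clearly.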